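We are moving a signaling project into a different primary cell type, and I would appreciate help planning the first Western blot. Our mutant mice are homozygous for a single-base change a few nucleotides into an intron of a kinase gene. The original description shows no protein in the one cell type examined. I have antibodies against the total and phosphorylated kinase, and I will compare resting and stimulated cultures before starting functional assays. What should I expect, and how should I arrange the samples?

Plan for a band in the mutant, possibly fainter than wild type, in both resting and stimulated cultures. The coding exons are all still there, and a blank in one cell type does not tell you how another will splice them. The Atchoum allele of GCN2, for example, is described as lacking protein in macrophages but makes it in fibroblasts. Whether cell type or assay sensitivity explains that difference is unsettled, so test your own material.

1. Locate the substitution. If it lies beyond the first two intronic bases, the donor may be merely weakened, allowing some normal splicing.

2. List the likely products and check which retain your epitope. Skipping an exon in frame removes about 0.11 kDa per codon, so a slightly shortened large kinase may run with the normal one.

3. Obtain cells of the same type carrying a validated deletion. This matters most, because it lets you tell residual protein from background. Prepare resting and stimulated wild-type, mutant and deletion cells, lyse directly in denaturing buffer, and run all six samples together.

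4. Make two such membranes, one for each antibody. A missing phosphorylation signal does not show that the protein is gone. Avoid quenching with peroxide and reprobing, because the first antibody stays bound and may weaken the total signal in stimulated lanes.

5. Read the total blot against the deletion. A band found only in wild type and mutant indicates residual kinase, whereas one in all three suggests cross-reactivity. Calculate the residual fraction as (mutant band / mutant loading signal) divided by (wild-type band / wild-type loading signal).

6. If protein remains, use the deletion wherever you need complete absence. The remaining protein need not be functional, and the mutant may still have a phenotype. If your mutant is as blank as the deletion, you can expect a blank in those cells with that antibody.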